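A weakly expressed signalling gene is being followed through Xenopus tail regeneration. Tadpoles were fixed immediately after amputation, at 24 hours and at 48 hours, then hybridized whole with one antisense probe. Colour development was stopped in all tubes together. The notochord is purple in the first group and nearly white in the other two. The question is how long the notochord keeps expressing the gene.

Colour requires both transcript and reagents that reach it. Roughly, before saturation:

signal ∝ transcript × access × development time.

Equal processing fixes only the last term. The notochord admits reagents poorly until amputation opens it, and wound epithelium covers that opening within a day. Signal can therefore fall while transcript stays constant.

It follows that conditions must be set on healed tails, where access is poor. To help reagents through, digest the 24- and 48-hour samples in proteinase K for 15 minutes and make each wash in PBS with 0.2% Tween last 10 minutes. Pilot the enzyme from 10 µg/mL at room temperature, keeping the regenerate intact. To raise the time term, develop for about 24 hours in BM Purple with levamisole, or less if sense controls darken.

These timings rest on limited qualitative evidence, and access may remain unequal, so intensity still cannot be converted to abundance. Test any apparent loss by cutting sections first and hybridizing afterwards, which exposes the notochord at every time point.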